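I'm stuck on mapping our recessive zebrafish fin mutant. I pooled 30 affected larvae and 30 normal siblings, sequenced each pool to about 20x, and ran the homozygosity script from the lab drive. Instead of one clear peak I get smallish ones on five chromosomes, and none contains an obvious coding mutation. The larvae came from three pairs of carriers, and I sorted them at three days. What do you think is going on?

My best bet is that the mutant pool contains misclassified siblings, since fin defects at three days can be confused with delay or damage. A few wrong larvae can flatten a strict homozygosity peak. Mixing three families adds to this if they carry different marker alleles near the mutation, and 20x is noisy enough to produce small false peaks.

1. Reanalyse first, because it's free. Plot the allele frequency difference between pools, or Euclidean distance, in windows of a few megabases. Homozygosity shared by both pools is background. At the real locus, the mutant allele should approach 100% in affected larvae and a third in siblings.
2. Check your clutch counts. Much more than a quarter affected suggests overscoring or a second mutation.
3. Genotype about 24 clear mutants and some siblings individually at an informative marker under each peak, keeping families separate. True linkage makes nearly all mutants homozygous, and you'll see if the families disagree.
4. If nothing holds, collect 50 or more mutants from one pair, confirm the phenotype at five days, and sequence both pools to 30x to 50x, along with the parents. If the parents have few informative markers, outcross to WIK first.

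Don't reject a region for lacking a coding mutation. Once it shows linkage, look for splice changes, deletions and poorly covered exons, then use RNA sequencing to look for altered expression.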